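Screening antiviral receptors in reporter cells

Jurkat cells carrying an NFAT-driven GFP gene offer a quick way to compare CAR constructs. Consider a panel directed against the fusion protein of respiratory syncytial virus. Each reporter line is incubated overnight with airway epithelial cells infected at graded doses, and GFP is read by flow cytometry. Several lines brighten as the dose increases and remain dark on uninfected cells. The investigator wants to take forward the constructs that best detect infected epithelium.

A reporter records receptor signalling without revealing where the antigen was. The fusion protein also coats free virions, which accumulate with infection dose and may engage a CAR directly. Ranking by GFP alone could thus favour a construct that responds mainly to particles. Uninfected controls lack both stimuli, and washing leaves the cells free to release more virus. How widely CARs respond to virions is poorly established, so test every candidate.

Begin by leaving out the epithelium. Incubate 50,000 reporter cells for 24 hours with medium or purified virions at 0.5–8 infectious units per cell. Treat irrelevant-CAR and CAR-negative reporters identically, and confirm responsiveness with anti-CD3/CD28. GFP induced by virus only in the specific line indicates particle recognition.

Next, measure genomes in the infected-culture medium at each dose by RT-qPCR, and compare cocultures with virion-only wells at equal counts. If the responses are alike, particles could explain the screen. Subtracting one from the other is unsafe, as two stimuli sharing a receptor need not sum.

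Then seek evidence from the targets themselves. Stain them unpermeabilised to find a day when the protein is accessible, and test lysis with primary CAR T cells, since Jurkat cells are poor killers. Using a reporter virus whose luciferase stays inside intact cells, divide supernatant activity after six hours by that of infected wells without T cells. Values exceeding those with non-transduced cells indicate recent lysis. Virus-free cells expressing the protein show separately whether cell-bound antigen suffices.

Two further checks protect the interpretation. Cytokines can lower viral load without killing, so transfer cell-free coculture medium to other infected cells with and without cytokine-neutralising antibodies. Infection may also dampen T cells, so follow an unrelated antigen and its matching CAR across the doses.

Advance constructs supported by surface staining and specific lysis. Wherever virions are stimulatory or untested, describe coculture GFP as a response to cells, particles or both.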